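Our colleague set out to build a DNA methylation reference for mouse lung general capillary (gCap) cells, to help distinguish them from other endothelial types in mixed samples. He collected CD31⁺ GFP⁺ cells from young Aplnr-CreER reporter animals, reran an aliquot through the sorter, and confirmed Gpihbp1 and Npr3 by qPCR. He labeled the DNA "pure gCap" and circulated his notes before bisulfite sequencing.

The label should read "gCap-enriched Aplnr-lineage endothelium." Although the driver mainly marks gCap cells, veins and arteries up to the large branches account for some 4% of marked cells in tissue. That figure cannot serve as his contamination rate, because the smallest vessels can escape imaging and the composition of the sort is unmeasured.

Neither check closes the gap. The rerun shows that the cells satisfy his gates, and both transcripts also occur in labeled venules.

Enrichment would suffice for a broad survey of the lineage. A reference for telling endothelial types apart deserves more care, because carryover blends in the very types he wants to distinguish.

He should stain a fresh digest for CD157 and Kit, place boundaries with fluorescence-minus-one controls, and save RNA from the parent gate, the CD157⁻ Kit-high fraction and the remainder. These antibodies are still candidates, so he should proceed only if arterial Gja5 and venous Slc6a2 and Amigo2 decline in the selected fraction. If possible, a small single-cell run should count the remaining contaminants before he prepares the reference DNA.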